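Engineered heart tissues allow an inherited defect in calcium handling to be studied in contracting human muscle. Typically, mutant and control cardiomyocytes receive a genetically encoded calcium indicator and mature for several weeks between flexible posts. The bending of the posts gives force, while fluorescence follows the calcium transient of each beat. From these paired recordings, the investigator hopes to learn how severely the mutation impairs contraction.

The indicator must be treated as an intervention in its own right. It binds Ca²⁺ throughout culture, which may relieve damage in mutant cells while weakening healthy ones. These opposing effects survive matched expression and can conceal half or more of a deficit.

Divide each genotype into untransduced, empty-vector and sensor arms across independent batches, matching viral dose, age, pacing and external Ca²⁺. For each arm, calculate R = mean mutant force / mean control force. The mutation's cost is 1 − R in the untransduced arm.

Comparing the two sensor-free arms reveals transduction effects. The index I = R(sensor) / R(empty vector) then isolates the indicator, with values above one indicating masking. Obtain its confidence interval from the genotype-by-vector interaction on log force, accounting for batch, and inspect absolute forces to see which genotype moved. Cross-check transients in sensor-free cells briefly loaded with Fura-2.

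The evidence is narrow, and other mutations or sensors may show no bias or the reverse. Keep the arms separate until the interval excludes meaningful distortion.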